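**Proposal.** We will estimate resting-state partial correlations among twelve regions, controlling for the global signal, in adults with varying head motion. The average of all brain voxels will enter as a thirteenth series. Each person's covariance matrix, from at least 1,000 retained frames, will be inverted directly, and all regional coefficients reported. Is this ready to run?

**Review.** Unstable estimates are the usual objection, but a thousand frames are ample for thirteen series.

Entering the nuisance as another variable resembles a shortcut that fails with graphical lasso. There, a global node leaves the motion dependence of sparse graphs, around 5–25% density, untouched, while regressing it out first reduces that dependence. The penalty may be suppressing the node's edges.

For the two routes to differ, the estimator must depart from ordinary partial correlation, and direct inversion does not. Without a penalty, conditioning on the thirteenth series gives algebraically the same regional coefficients as regressing it out first. A separate regression would add nothing. Invert the thirteen-series matrix, convert it to partial correlations, and report the twelve-region block as proposed.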